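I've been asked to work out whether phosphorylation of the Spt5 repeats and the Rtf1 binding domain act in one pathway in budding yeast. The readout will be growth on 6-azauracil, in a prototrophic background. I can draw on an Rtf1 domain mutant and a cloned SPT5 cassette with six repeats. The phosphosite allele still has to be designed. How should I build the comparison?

The cassette is tempting, but I notice that it has already been cut down. If I put my substitutions into a trimmed part, I'm testing the trimming too. Checking the trimmed part alone won't clear it, because spare capacity may only be missed when something else fails.

The native protein has about fifteen repeats, so my supposed double mutant would have three lesions. If it grew far worse than the singles predicted, I'd announce separate pathways, when the missing repeats might be responsible. In fission yeast, shortening Spt5 does just this to the interaction with Prf1, the Rtf1 counterpart. Nobody has settled the mechanism, and I can't assume that it carries over to another species and a growth assay. Still, the proteins are too closely related for me to ignore it.

So repeat number goes in the genotype. Shortening can change epistasis into strong synergy even when the short control passes for wild type and the phosphosite mutant looks the same at either length. I'll order a native-length array with every site substituted and integrate it at SPT5. I'll build the six-repeat versions alongside, giving eight combinations of length, site and Rtf1. The short unsubstituted array with mutant Rtf1 should reveal whether truncation interacts without any site change. My pathway call will wait for replicated growth curves from the native-length double.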